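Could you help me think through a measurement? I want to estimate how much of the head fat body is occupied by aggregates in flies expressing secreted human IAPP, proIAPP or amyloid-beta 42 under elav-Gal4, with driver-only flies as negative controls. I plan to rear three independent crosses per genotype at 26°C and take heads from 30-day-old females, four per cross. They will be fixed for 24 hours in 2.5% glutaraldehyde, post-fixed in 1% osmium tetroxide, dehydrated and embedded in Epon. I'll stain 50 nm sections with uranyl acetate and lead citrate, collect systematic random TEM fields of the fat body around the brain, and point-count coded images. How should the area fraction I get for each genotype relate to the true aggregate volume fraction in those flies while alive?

With systematic random sampling, the fraction of points falling on a structure estimates its volume fraction, whatever its shape. The question is therefore whether processing or imaging changes that ratio.

Uniform shrinkage cancels, so only differential shrinkage matters. Glutaraldehyde stabilises protein and osmium retains much of the lipid, provided that the cuticle is opened to admit them. Even a 10% volume mismatch would only turn a true 5% into roughly 5.5%. Section thickness inflates the apparent area of individual fibrils, but for deposits a micrometre across, 50 nm adds roughly 5–10% in relative terms.

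Overexpression of any secreted peptide might itself provoke deposits. That would affect an explanation of why they formed, but they would still occupy real volume in the living fly, so it does not bias this measurement.

The area fraction should therefore approximate the living volume fraction of recognisable aggregates in each genotype, with a systematic error of perhaps 10–20% of the value, as a rough estimate. Aggregate points should be summed and divided by total fat body points for each fly, scoring whole deposits and using driver-only flies to gauge native look-alike granules. Soluble oligomers will not be counted.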